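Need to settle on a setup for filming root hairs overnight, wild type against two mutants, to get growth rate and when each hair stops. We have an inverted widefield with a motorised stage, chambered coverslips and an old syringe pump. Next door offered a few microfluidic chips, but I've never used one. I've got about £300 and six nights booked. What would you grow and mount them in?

I'd use the chambered coverslips, with roots lying against the glass under a slab of solid medium. That keeps many hairs near one focal plane and needs no pump, whereas learning the chips could easily take most of your six nights.

Grow seedlings vertically for four or five days on your usual medium, or half MS with 1% sucrose, MES at pH 5.7 and 1% agar. Lay them in a little matching liquid and cover the roots with a slab 2 to 3 mm thick, leaving the shoots free and at least 1 cm ahead of the tips. Aim for two or three seedlings per genotype in a single-well chamber, changing their order each night. Add damp tissue clear of the roots, close the lid and allow two or three hours of recovery on the stage. Only measure hairs that start after that.

Use brightfield at 10x, imaging every 5 minutes for 10 to 12 hours. Hairs typically grow around 1 µm per minute for a few hours, so that captures both rate and stopping time. Take about five planes 10 µm apart, with autofocus if available. Roots can advance several millimetres overnight, so tile ahead of each tip. Keep the room near 22°C, give the shoots consistent light and shutter the lamp between frames.

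Make night one a pilot, checking that wild type grows as fast at dawn as at the start. Use four nights for data and keep one spare, staggering sowings so ages match. Get rates from kymographs in Fiji, and define stopping beforehand, for example under 2 µm of growth in 20 minutes. Aim for ten hairs per root, treat roots as replicates with night as a block, and flag hairs still growing at the end.

Spend the money on spare chambers and a temperature logger. If transfer keeps stalling growth, germinate directly in the chambers, tilted so roots follow the glass. The chips are only worth it if you need to change solutions while filming.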